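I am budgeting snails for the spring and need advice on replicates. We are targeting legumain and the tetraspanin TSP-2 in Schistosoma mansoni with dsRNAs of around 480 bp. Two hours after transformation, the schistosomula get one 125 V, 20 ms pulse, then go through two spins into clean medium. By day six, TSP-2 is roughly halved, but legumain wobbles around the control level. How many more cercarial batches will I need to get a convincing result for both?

You will probably need only a few, once you stop spinning the dsRNA away. Fresh schistosomula are silenced largely by sitting in long dsRNA, most likely because they begin swallowing it right away. The pulse by itself tends to give about 50% knockdown for a tegument gene like TSP-2 and 0–15% for a gut gene like legumain. A plain soak should take both past 75%.

1. Change delivery first. Put roughly 400 unpulsed worms in 1 ml with 30 µg of dsRNA for the full six days. More is unlikely to work better and can be toxic, so never go above 90 µg/ml.
2. Grow them in Basch Medium 169 plus 5% serum. Survival in RPMI is poor.
3. Pilot both genes. The figures I have given rest on thin evidence, and other groups have had mixed experiences, so run your current procedure alongside. If you add genes from other tissues, plan on 40–75%.
4. Should you want to keep the electroporator, expand that pilot to soaking alone, pulsing and soaking, pulsing and washing, and pulsing before adding dsRNA. Pair each with an irrelevant dsRNA. The washed worms show what the pulse buys you. Test again if you move to siRNA, older stages or another setting.
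5. Now calculate the budget. Take s, the standard deviation of treated-minus-control ΔCt across batches, and turn fractional knockdown k into d = −log2(1 − k). For 80% power in a two-sided test at 5%, you need about 8(s/d)² + 2 independent batches. Supposing s is 0.5, a 75% knockdown is two cycles, so budget three or four batches. A 15% knockdown is about 0.23 cycles and needs nearly forty.
6. Protect the readout. Keep qPCR primers clear of the dsRNA region, or surviving template DNA may pass for transcript. Check some untargeted transcripts and legumain activity as well, since the worms may show nothing under the microscope.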